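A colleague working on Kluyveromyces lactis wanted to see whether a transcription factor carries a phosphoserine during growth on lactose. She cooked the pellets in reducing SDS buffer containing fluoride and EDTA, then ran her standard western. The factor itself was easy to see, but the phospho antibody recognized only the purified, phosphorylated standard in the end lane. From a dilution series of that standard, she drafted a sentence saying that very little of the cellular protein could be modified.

On review, that upper limit does not hold. The standard never went through extraction, and hot SDS treatment of cells can leave a protein detectable while abolishing its phospho signal, inhibitors notwithstanding.

She should freeze two pellets from a single lactose culture and prepare one as before. The other should be broken with glass beads in cold Triton buffer with 50 mM NaF, 5 mM EDTA, and protease inhibitors, using three one-minute pulses with cooling. Once loading buffer is added, half should stay unheated and half should spend five minutes at 95°C. She can then compare phospho-to-total ratios on one gel, at about 50 µg per lane.

A band exclusive to bead lysis would show that her negative depended on preparation, provided a site mutant lacks it. If heating removes it, she should load unheated samples from then on. Continued blanks call for adding her standard before lysis to test recovery.

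Support for this effect is limited to one site, and most phosphoserines tolerate boiling. Her sentence may prove right, but it should wait for this gel.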